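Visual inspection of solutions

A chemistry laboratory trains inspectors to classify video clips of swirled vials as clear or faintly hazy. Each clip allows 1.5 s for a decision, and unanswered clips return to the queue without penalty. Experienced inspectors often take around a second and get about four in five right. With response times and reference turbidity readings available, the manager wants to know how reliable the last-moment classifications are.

Provisionally treat decisions at the time limit as roughly coin flips, even for easier vials. People accustomed to a window can lower their standard of evidence steadily as it expires, although nothing punishes a miss. They therefore answer nearly everything, and accuracy descends from an early peak toward chance. Assuming that the window merely interrupts an unchanged process can overstate final accuracy by around 20 percentage points.

This expectation comes from practised adults judging motion, and laboratories disagree about its generality, so test it on the inspection records. Count each inspector's omissions at each difficulty. Model correctness against response time t as logit(p) = b0 + b1·min(t − a, 0) + b2·max(t − a, 0), with b1 ≥ 0, choosing a from a grid by least squares. Report the group confidence interval at t = 1.5 s. Averaging the slowest responses would mix in earlier, better decisions.

A pronounced fall to near chance indicates urgency only when omissions are also rare. Do not presume this endpoint for novices, subsecond windows, very generous limits or frequently missed ones.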